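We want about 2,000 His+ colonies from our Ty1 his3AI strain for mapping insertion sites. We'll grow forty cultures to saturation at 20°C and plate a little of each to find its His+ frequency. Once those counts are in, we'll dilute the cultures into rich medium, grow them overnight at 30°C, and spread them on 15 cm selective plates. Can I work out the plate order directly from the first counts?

Your calculation would carry a proportion measured before a round of growth over to the population after it. That works only if both kinds of cell multiply equally, however permanent the mark. In base-editing screens, where an enzyme makes irreversible DNA changes, the edited share can sink after about three weeks, possibly because cells with little editor activity are healthier.

Your His+ cells are similarly placed, probably owing to a cost of Ty1 activity. The first counts will promise more colonies than you get, leaving the map short of insertions.

Growth at 30°C suppresses new events, but it doesn't hold the His+ frequency steady: the more doublings, the greater the loss. Saturation is unhelpful too, as apparent rates can be about sixfold lower by early stationary phase. I would grow larger volumes from 5,000 to 10⁷ cells/mL and plate directly, sizing the order from a pilot harvested that way.

If you must regrow, order enough to plate the predicted cell number, plus three and ten times as many. Measure the frequency before (f0) and after (f1), and calculate retention per doubling as w = (f1/f0)^(1/g). Obtain the doublings, g, from colony-forming units, because many stationary cells never restart. Budget later, similar batches on a frequency of f0 × w^g.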